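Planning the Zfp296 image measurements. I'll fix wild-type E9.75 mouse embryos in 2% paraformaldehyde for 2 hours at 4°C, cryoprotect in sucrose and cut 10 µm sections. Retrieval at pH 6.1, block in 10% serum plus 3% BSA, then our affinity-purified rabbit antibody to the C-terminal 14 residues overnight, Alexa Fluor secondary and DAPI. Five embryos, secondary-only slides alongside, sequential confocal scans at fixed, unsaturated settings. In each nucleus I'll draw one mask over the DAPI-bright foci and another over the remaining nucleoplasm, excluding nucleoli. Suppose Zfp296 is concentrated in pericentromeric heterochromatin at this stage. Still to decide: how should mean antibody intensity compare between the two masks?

In mouse nuclei, DAPI-bright foci are clusters of AT-rich pericentromeric satellite DNA, so the first mask samples the compartment in question. Mean intensity reports signal per pixel, regardless of mask size.

Could the peptide antibody bind something else? Secondary-only slides cannot exclude that, but affinity purification reduces it, and diffuse background would raise both masks, shrinking their ratio without reversing it. Reversal would need a strong off-target signal favouring nucleoplasm, which nothing here suggests.

Mean intensity should therefore be higher over the DAPI-bright foci, giving a background-subtracted foci-to-nucleoplasm ratio above one. I'll calculate this per nucleus and summarise by embryo, with n = 5.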